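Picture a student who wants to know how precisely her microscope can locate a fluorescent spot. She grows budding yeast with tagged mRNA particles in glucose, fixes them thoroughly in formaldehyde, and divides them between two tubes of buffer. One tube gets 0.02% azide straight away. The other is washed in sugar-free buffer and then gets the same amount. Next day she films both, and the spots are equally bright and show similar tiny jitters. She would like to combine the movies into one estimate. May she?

She may. You might hesitate over those two tubes, and with living yeast you would have good reason. Put azide straight into a growing culture and the particles slow far more than when you wash out the sugar and then supply glucose with the same dose. The cytosol acidifies more with direct addition, which may be why, and so we keep those preparations apart.

But think about the order in which she worked. Formaldehyde came before either tube saw azide. These cells have no metabolism to inhibit and no regulated cytosolic pH to lose, and their particles are crosslinked in place. The azide is simply a preservative.

So she does the ordinary calculation. She tracks the spots, subtracts stage drift, and computes the mean square displacement in two dimensions. For stationary spots that curve is flat, at a height of four times sigma squared, where sigma is the localisation error along one axis. She pools the movies, divides the plateau by four, and takes the square root. That is her precision for spots of this brightness.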